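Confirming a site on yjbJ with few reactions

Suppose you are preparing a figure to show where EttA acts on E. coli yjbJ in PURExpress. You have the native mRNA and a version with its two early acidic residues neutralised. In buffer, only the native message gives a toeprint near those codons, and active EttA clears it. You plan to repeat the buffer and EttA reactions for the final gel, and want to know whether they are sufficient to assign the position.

They are sufficient for this template.

Extra work is needed when an EttA-responsive message gives no motif band in buffer. That happens with aceB and mgtL in purified E. coli reactions, and it calls for a lane with 5 µM of the ATPase-deficient mutant EttA-EQ2. Here the buffer lane already shows the ribosome's position. Loss of the band on the neutralised message ties it to the acidic pair, and its clearance by active EttA ties it to the factor. EQ2 gives only a faint band at this site and would add nothing to the assignment.

Prepare the final gel in the usual way.

1. Make one PURExpress ΔRibosome master mix with EttA-free ribosomes at a final concentration of 2 µM, so that the buffer reactions really lack the factor.
2. Set up four reactions, pairing each message at 1 µM with either 5 µM active EttA or an equal volume of its storage buffer.
3. Set up a further reaction with retapamulin or thiostrepton to show where the start codon toeprint runs.
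4. Incubate all the tubes at 37 °C for 15 minutes.
5. Extend the same labelled primer on both messages, clean up the cDNA, and load equal amounts next to a sequencing ladder.
6. Count codons from the start marker to the band. A position immediately beside the acidic codons is consistent with a motif site.
7. Check that the repeat shows the band on native yjbJ in buffer, its clearance with EttA, and its absence from the neutralised message.

Show those four lanes with the marker and ladder, and report the yjbJ site without making EQ2.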